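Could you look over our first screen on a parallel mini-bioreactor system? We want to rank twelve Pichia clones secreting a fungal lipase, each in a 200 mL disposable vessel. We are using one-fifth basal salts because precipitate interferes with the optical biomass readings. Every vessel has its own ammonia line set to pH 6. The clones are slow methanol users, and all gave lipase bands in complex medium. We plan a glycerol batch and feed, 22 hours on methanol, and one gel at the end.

The most important change is to give every vessel 1.0 g of ammonium chloride, which is 5 g/L, before inoculation.

Individual ammonia lines do not guarantee enough nitrogen, whatever the vessel size. They deliver base only when the broth is too acidic. With a fifth of the phosphoric acid to neutralize, you begin with about 70 mM ammonium instead of 350. Under these conditions proteolysis can set in without warning and clear the supernatant of product. Your best clone could then look like a nonproducer.

1. Make one common medium. For each liter, use 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate, 0.8 g KOH and 5 g ammonium chloride, with your normal glycerol and trace salts.
2. Dispense 200 mL of sterile medium per vessel, then let the controllers bring it to pH 6. Expect about 165 mM ammonium.
3. Draw small samples every few hours once the glycerol feed begins. Assay ammonium promptly and freeze the remaining supernatant. Top up any vessel that is heading toward exhaustion.
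4. Run each time series on reducing gels, so that disulfide bonds cannot mask nicks. A band that builds and then disappears means the clone expressed lipase that was later degraded.
5. Rank the clones and choose harvest times by intact lipase. If breakdown persists with ample ammonium, induce for less time and at lower biomass.
6. If you purify samples by ion exchange, dilute or diafilter them first. The supplement adds around 12 mS/cm to the starting medium.

This practice comes from experience with a few protease-sensitive proteins, without controlled confirmation, and starvation is only the suspected cause. Some clipping may remain. If you have a spare vessel, run a duplicate of one clone without the supplement to see how much it matters for your lipase.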